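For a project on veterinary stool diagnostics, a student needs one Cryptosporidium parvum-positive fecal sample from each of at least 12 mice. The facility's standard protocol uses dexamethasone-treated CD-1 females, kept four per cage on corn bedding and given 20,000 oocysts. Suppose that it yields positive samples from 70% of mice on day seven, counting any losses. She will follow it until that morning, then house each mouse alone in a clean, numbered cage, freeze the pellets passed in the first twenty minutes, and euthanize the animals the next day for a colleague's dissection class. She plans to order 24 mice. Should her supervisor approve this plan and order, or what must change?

At 70%, 24 mice should give about 17 positives, with a standard deviation a little over two. If the animals behave independently, the chance of getting fewer than 12 is about 1%. Losses are already counted, so I shouldn't subtract them again. Cagemates may succeed or fail together, and there are only six cages, but moderate clustering would raise that chance to just a few percent. The order looks sufficient without being wasteful.

Does her collection method undermine the 70%? Strain, immunosuppression, dose, bedding and group housing all stay standard until the sampling morning, so isolation comes too late to affect establishment of infection. Twenty minutes is short, but mice usually defecate promptly when handled and placed somewhere unfamiliar, and she needs only one sample apiece. Clean, numbered cages also make it clear whose pellets are whose.

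Freezing would matter if she needed infectious oocysts, but the stated purpose is diagnostics, and DNA and antigen generally keep well frozen. The single night alone is brief and follows collection, so it cannot affect her samples.

That leaves where the animals go. A day after sampling, most will still have intestines containing C. parvum oocysts, which infect people at low doses and resist many ordinary disinfectants. Euthanasia does not inactivate them. The facility's protocol presumably covers her own handling, but a class opening those intestines is a separate exposure, and nothing stated tells me that it is set up for infected material.

I would approve the 24 mice and the collection plan unchanged, and am quite confident she will get 12 positives. The one condition concerns the infection risk to the class: release the carcasses only with biosafety approval for dissecting C. parvum-infected animals.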